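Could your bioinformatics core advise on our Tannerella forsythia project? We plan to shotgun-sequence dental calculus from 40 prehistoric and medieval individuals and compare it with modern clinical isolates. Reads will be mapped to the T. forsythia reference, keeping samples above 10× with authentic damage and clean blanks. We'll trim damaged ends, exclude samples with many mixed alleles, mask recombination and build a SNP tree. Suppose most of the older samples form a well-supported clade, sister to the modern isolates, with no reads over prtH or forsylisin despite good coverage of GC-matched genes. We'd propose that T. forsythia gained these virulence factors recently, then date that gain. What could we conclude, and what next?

Damage patterns and clean blanks would argue that the DNA is ancient, and good coverage of GC-matched genes would make a simple coverage dropout unlikely. Trimming, excluding mixed samples and masking recombination all help the tree. None of these, though, establishes that everything mapping to T. forsythia is T. forsythia.

The mouth holds other Tannerella species, and past populations may have carried relatives with no sequenced representative. Offered just one reference, reads from such a relative will map wherever the sequence is conserved. If it dominates a sample, you could get 10× depth, authentic damage and few mixed alleles. Those samples would form a well-supported clade sister to the modern isolates, with gaps at genes that are absent or too divergent to map. That is exactly the result you describe, so you could be comparing two species and reading the difference as change over time.

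Even within one species, a sister clade is not the ancestor of the modern strains. It could have lost the genes, or lived alongside a lineage that always had them. Clinical isolates also come largely from disease, whereas calculus need not. You could conclude only that most older samples carry a distinct lineage with no detectable reference-like prtH or forsylisin.

Before any dating, I would establish what that lineage is. Assemble the best-covered samples de novo, then compare the resulting genomes with T. forsythia and other oral and animal Tannerella by nucleotide identity and a rooted core-gene tree. Search those same assemblies at the protein level for both genes and inspect their flanking regions.

If identity falls clearly below roughly 95%, report a separate species and drop the recent-gain claim. If divergent copies turn up, the absence was a mapping artefact. Only if the lineage is within T. forsythia, the loci are really empty and outgroups support ancestral absence would I pursue a gain, dating it to an interval along a branch if the data carry temporal signal.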